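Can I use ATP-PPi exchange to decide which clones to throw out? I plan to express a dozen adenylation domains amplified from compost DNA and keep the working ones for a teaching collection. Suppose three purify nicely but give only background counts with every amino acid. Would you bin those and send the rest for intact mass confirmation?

Exchange counts arise only when adenylation runs backwards. A working fungal glycine-activating domain gives none, so background cannot condemn your compost domains. Hydroxylamine trapping detects the forward reaction: incubate enzyme, amino acid, Mg-ATP and 150 mM hydroxylamine for 16 h at 30 °C, add acidic ferric chloride, and measure at 540 nm against blanks. For intact masses, give holo protein two equivalents of amino acid and ATP in one tube and excess in another, because with excess that fungal module adds several residues and conceals the single-residue peak. Keep all three clones and rescreen them by trapping.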